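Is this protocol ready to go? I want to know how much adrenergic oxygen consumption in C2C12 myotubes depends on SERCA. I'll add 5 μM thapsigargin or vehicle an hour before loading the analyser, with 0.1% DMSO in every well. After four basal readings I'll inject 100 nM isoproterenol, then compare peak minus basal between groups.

Solvent effects are the usual objection, but your DMSO is matched. The weaker point is that "basal" is measured under the treatment being tested, and a reference that responds to treatment writes its own change into the result. In E. coli, for instance, activated LuxR can somehow repress a standard promoter, inflating every promoter strength expressed relative to it.

In your assay a raised basal rate would shrink the increment and exaggerate SERCA's contribution. Thapsigargin can do just that in UCP1-knockout brown adipocytes, lifting resting respiration with no change in the stimulated peak. Muscle may differ, so check.

Move the drug into port A. Read the untreated myotubes, inject drug or vehicle, and follow them for an hour, which will show any shift. Then add isoproterenol. Don't substitute inhibitor-only wells for that first reading. Claim dependence only if thapsigargin lowers the peak as measured from the pre-drug rate.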